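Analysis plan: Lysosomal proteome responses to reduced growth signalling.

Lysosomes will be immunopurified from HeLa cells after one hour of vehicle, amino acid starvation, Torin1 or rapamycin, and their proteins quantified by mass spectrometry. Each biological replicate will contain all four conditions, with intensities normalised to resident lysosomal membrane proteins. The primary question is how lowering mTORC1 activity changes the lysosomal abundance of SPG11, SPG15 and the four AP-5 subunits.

We will calculate log2(treatment/vehicle) for each subunit within each replicate, keeping treatments separate, because pooling them could cancel opposing effects. Predictions will follow mTORC1 location. Starvation releases it from lysosomes, and we expect positive values for the six subunits. The inhibitors trap it there, and we expect negative values, meaning depletion below the fed level. We will check location using mTOR and RAPTOR in the same fractions and parallel mTOR staining, since substrate phosphorylation falls in either state. Exclusion of the complex by trapped mTORC1 will be presented as a hypothesis.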